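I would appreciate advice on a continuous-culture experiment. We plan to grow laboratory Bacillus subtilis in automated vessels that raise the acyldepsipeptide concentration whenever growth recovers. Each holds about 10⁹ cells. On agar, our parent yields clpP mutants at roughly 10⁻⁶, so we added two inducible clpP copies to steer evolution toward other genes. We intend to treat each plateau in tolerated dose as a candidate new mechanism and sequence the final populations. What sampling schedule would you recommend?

Sample before dosing and at the first recovery, because each vessel may start with about 10⁹ × 10⁻⁶ = 1,000 resistant clpP mutants despite your additions. ClpP works as a multisubunit barrel, and faulty subunits from one gene can sequester good ones in inactive assemblies.

Before starting, plate independent cultures of both strains on drug. If their resistance frequencies are similar, reconsider the run. Also compare their ClpP levels with and without inducer, both with and without drug. The shares during treatment are what count, since the drug can drive native expression far above that of the inserts.

Those shares offer a simple explanation for plateaus. A mutation in a weak insert may protect at low doses, and a native mutant may take over as the dose climbs. Two plateaus could thus reflect one target. This is an extrapolation from limited plate evidence, so check it by isolating clones at each plateau and measuring their inhibitory concentrations.

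Amplify and sequence every copy and promoter using locus-specific primers, because pooled short reads may not distinguish identical copies. Pursue other genes only in clones with all three intact.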